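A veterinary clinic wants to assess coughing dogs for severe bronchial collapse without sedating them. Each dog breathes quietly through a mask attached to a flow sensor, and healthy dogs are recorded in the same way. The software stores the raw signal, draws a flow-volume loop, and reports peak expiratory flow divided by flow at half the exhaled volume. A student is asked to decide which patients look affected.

**Why might the software's report look normal in a badly affected dog?**

Such a dog can expel most of its air early, probably by abdominal effort, and spend roughly three quarters of expiration releasing the small remainder. Both peak flow and mid-volume flow fall within the fast phase, so their ratio barely changes. On a volume axis, the lengthy slow phase shrinks to a sliver, and the expected scoop may never appear. It becomes obvious when plotted against time.

**What should the student calculate from the raw signal?**

First, verify zero flow, because an offset accumulates over a long exhalation. Pick five to ten steady breaths, and let each expiration run to the next sustained inspiration so that noise cannot end it early. Call its duration Te.

Next, graph flow against time and draw a line at 25% of peak expiratory flow. Measure from the downward crossing after the peak to the end of expiration, and divide by Te. This is the low-flow fraction.

Then graph the volume still to be exhaled, V(t), against time, looking for an exponential-like fall. Compute 100 × ∫V(t)dt / (tidal volume × Te) over expiration. This area percentage is 50% for constant flow and lower with early emptying.

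Finally, divide peak expiratory by peak inspiratory flow, expecting a rise in affected dogs. Report each dog's three medians.

**How should the numbers be interpreted?**

A fraction above 0.14 or an area of 31% or less earns a provisional flag. Inspect borderline or conflicting traces, confirm that the pattern repeats, and exclude mask leaks and resting pauses. Keep the loop as a secondary view, since bronchitis can scoop it. Evidence for the cutoffs is thin, and accuracy is unknown for mild disease, large breeds, and separating collapse from other coughs. The clinic should validate them against blinded bronchoscopy and never treat normal values as excluding collapse.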